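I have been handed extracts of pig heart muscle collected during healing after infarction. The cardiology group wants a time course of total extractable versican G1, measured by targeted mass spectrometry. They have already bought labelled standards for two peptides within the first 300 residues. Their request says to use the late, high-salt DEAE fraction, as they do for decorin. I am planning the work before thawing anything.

Both standards lie in the part of versican that proteases release as versikine, and a healing infarct is full of proteolytic activity. Versikine has no glycosaminoglycan chains to hold it on DEAE until high salt. Decorin's good behaviour therefore tells me little. If cleavage increases during healing, the late fraction could show G1 declining even while the tissue retains it.

I will run the time course on unfractionated extract. That may give stronger signals too, since the column helps only when it recovers a larger share of G1 than of total protein.

I am borrowing this expectation from limited evidence in aneurysmal aorta, so I cannot assign these peptides a fold loss. I will fractionate a few early and late samples, deglycosylate and digest them alongside their extracts, and compare equal peptide loads. A blot showing versikine eluting early and decorin late would confirm the separation.

If the group also wants chain-bearing versican, I will try C-terminal G3 peptides alongside G1 in the late fraction and keep the domain results separate.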